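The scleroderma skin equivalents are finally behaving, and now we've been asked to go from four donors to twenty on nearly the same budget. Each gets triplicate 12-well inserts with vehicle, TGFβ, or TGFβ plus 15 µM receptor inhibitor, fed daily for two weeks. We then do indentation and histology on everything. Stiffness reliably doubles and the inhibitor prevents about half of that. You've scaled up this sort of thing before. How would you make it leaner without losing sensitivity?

I'd cut replicates first, since donors drive your power. One insert per condition means 60 instead of today's 36. Keep duplicates if you need to rank individual donors.

- Reanalyse your data using one random insert per condition to check that the inhibitor effect survives.
- Compare daily with three feeds weekly in two existing donors. Try 24-well inserts too, if indentation stays clear of the walls.
- In that run, test 1, 3 and 15 µM inhibitor, with and without TGFβ. Above about 10 µM, some of these compounds can drive remodelling even with SMAD blocked, so your dose may be limiting your rescue. Check for stiffening with inhibitor alone, and scale up with the lowest dose that best prevents TGFβ stiffening.
- Indent each construct at five sites and fix everything, but section only a preselected subset.

Cast each donor's conditions together, include a reference donor in every batch, and analyse log stiffness paired by donor.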